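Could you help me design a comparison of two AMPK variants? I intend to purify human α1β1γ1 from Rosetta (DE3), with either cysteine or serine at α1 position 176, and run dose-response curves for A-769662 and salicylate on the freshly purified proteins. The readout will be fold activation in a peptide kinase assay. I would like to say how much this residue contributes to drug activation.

A quick pair of curves would probably suggest that the mutant is misfolded or that the drugs need Cys176. However, bacterial C176S has no detectable phosphate on β1-Ser108, while wild-type carries roughly 60%. That phosphate stabilises the drug-binding pocket, so expect weak responses from a functional mutant. The two levels come from separate preparations and the cause is unsettled, but the plan is the same whatever the explanation.

First, verify that you have changed the cysteine two residues after the conventional Thr172.

Second, purify the variants side by side. Blot for pSer108, pThr172 and total β, including CaMKK2-treated wild-type as a positive control. You should see pSer108 only in wild-type. Should both carry it, dephosphorylate them. Should neither, you don't need the mutation to remove it.

Third, give the untreated mutant A-769662 together with AMP. They activate it synergistically, which shows that the enzyme works. After CaMKK2 treatment, either is effective alone.

Fourth, and most important for your question, bring the proteins to the same phosphorylation state. Start by trying dephosphorylation of both or, if you want activated enzyme, CaMKK2 and MgATP on both until pThr172 and pSer108 stop rising. Measure occupancy by mass spectrometry if you can, as the substitution could alter antibody binding.

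Fifth, to isolate the contribution of Ser108, incubate C176S with ULK1 and MgATP, starting with 30 minutes. Confirm that pSer108 appears without pThr172. Expect 20 μM A-769662 or 10 mM salicylate to activate it more than a control without ULK1. Include S108A, since ULK1 has other target sites.

For later work needing a native activation loop without pSer108, use dephosphorylated wild-type. For this project, keep the mutant and base your claim about Cys176 on the curves from matched proteins.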